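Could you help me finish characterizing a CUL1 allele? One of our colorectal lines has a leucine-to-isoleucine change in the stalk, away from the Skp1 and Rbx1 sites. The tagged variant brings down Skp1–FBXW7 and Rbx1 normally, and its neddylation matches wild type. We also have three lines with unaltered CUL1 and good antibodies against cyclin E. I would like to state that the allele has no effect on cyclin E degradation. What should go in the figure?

Your figure needs to show that the complex engages cyclin E. A subtle scaffold change can preserve everything you have measured while weakening substrate capture. The precedent is slender and comes from CUL3, so your allele may well be fine, but I would build these panels before saying so.

Start with cyclin E abundance, S, after transfecting vector, wild type or variant. Keep expression matched and below saturation. Provided wild type clearly lowers S, plot (S_vector − S_variant)/(S_vector − S_wild-type), which should approach one for a neutral allele.

Make recruitment your central panel. Give those three cultures a short proteasome block so that differing cyclin E pools cannot hide a binding defect. Then quantify cyclin E per FBXW7 in FBXW7 pull-downs.

Give equal space to your four lines. Silence CUL1 and FBXW7 separately, and inhibit GSK3, which phosphorylates the degron. Verify each treatment and watch for cell-cycle shifts. If cyclin E increases everywhere except in the carrier, its pathway is probably already impaired.

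Finish with half-life, ubiquitination and mRNA measurements, including a degron-mutant control. Write "no effect" only if the panels agree.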